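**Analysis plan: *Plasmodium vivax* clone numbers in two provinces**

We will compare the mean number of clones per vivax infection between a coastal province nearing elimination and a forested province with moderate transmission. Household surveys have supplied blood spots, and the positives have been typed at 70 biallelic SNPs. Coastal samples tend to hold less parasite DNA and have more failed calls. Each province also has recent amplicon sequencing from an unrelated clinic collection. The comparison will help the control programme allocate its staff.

**Model and upper bound.** We will fit THE REAL McCOIL's categorical method separately in each province. We will set maxCOI to the highest clone count credibly supported by that province's amplicon data and keep the starting value, M0, within it. The rule will be identical across provinces, although the values may differ.

**Rationale.** One generous bound would look even-handed but could distort the comparison. At low transmission, single-clone samples without any heterozygous calls sometimes receive estimates approaching the bound, especially when missing or minor-allele calls are common. A few such samples could raise the coastal mean and conceal a real difference.

**Sample size.** We will count only infected, genotyped participants and confirm that each locus meets the default minimum of 20 samples.

**Sample checks.** We will tabulate the missing, heterozygous and homozygous minor-allele fractions for every sample. For an estimate of m clones, we will average 1 − p^m − (1 − p)^m over called loci, with p the provincial allele frequency. Samples whose heterozygosity falls far below this expectation will be flagged. The formula assumes unrelated clones, so related clones from relapses may also fall short.

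**Sensitivity.** We will repeat each fit with the bound doubled and at 20, using both low and high starting values. We will compare all individual estimates, including single-clone calls, and treat jumps in homozygous samples as artifacts. Where samples at the bound have heterozygosity supporting more clones, we will raise it. If a province's amplicon data prove inadequate, we will present several bounds side by side.

**Limits.** Support for local bounds comes from simulations where the true maximum was known, and it may not carry over fully to vivax field samples. A low bound can hide complex infections, and a tight one would not suit high transmission. We will therefore state whether the provincial difference holds across the reruns.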